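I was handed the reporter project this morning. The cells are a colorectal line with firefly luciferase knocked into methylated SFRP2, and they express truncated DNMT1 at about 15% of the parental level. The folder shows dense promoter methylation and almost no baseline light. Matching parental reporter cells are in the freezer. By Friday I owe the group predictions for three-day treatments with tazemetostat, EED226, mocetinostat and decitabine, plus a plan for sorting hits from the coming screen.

My first impulse is to write "inactive" beside everything except decitabine. But that expectation comes from cells with intact DNMT1. The protein also helps recruit HDAC1/2, EZH2 and LSD1, and our remnant may maintain methylation while doing that second job badly. Nothing in the folder rules out a promoter that is primed to fire.

1. I need the allele map. The protein is scarce, and I should establish whether it also lacks regions that bind those partners.

2. My prediction table gets separate columns for light and methylation. For tazemetostat, EED226 and mocetinostat, I will enter roughly tenfold induction, possibly more, with methylation unchanged. For decitabine, I will enter stronger induction with methylation loss. Parental responses should be far smaller.

3. I will thaw the parental cells and titrate each drug alone in both lines for 72 hours, centering tazemetostat on 1 µM and mocetinostat on 300 nM. Fold induction is treated signal divided by vehicle signal from the same line.

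4. No hit gets called hypomethylating until promoter bisulfite sequencing shows it. This is where the budget should go first, because a tenfold cutoff could admit all three histone-directed drugs.

5. Where light rises and methylation holds, my working interpretation will be derepression through chromatin. I will check several methylated genes by qPCR and run promoter ChIP. Tazemetostat should reduce H3K27me3 and mocetinostat should increase H3K27ac, with larger shifts in our hypomorph than in its parent.

6. If the group wants demethylating agents specifically, I will propose a second screen in UHRF1-hypomorphic reporter cells, where histone-directed compounds should be much less active.

On Friday I should say that these expectations come from a single background and a single truncated allele, so our own titrations must set the numbers for SFRP2. Lost scaffolding is also only the likely explanation. Restoring full-length DNMT1 and seeing whether the sensitivity fades would help me test it.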